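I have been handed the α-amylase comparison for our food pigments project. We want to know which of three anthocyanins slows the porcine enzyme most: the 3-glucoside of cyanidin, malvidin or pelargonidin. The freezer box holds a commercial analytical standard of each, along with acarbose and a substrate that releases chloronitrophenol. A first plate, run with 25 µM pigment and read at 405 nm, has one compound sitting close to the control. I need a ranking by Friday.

Can I take that nearly unchanged rate at face value? I would not if the pigment had been prepared from black carrot. Those preparations, even after HPLC, can inflate apparent product release enough to hide inhibition, and enzyme-free blanks do not correct it. The suspected cause, still unproven, is co-purified material that strengthens the product's absorbance. With such a sample, I would check a null by calorimetry before ranking it.

My vials, though, are commercial monoglucoside standards, and I am using them at a low concentration. Absorbance is a reasonable way to rank these, so I will stay with the plate reader.

1. I will equilibrate each pigment at assay pH for an hour, so that its color settles before I measure rates.
2. I will keep all three at 25 µM. Going above about 50 µM to chase a larger effect would let their own absorbance overwhelm the signal.
3. I will set up replicate wells with identical enzyme, substrate, pH and solvent, including uninhibited controls and acarbose as the reference inhibitor.
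4. I will give each pigment an enzyme-free blank to account for background color and drift.
5. I will start the reactions at 37 °C, follow them at 405 nm, fit the early linear portions and subtract the matching blank slopes.
6. I will calculate percent inhibition as 100 × (1 − corrected sample slope/corrected control slope), repeat with fresh dilutions, and rank the means with their uncertainties.

I expect only about 10–25% inhibition from a cyanidin glycoside at this dose, so careful replication matters most. If one compound still overlaps the control, I will report no detectable inhibition at 25 µM. One concentration will not give me an inhibition constant or a mechanism.

Anthocyanin results are mixed between labs, and my expectation may not hold here. I will check it against the cyanidin-3-glucoside wells as I write up Friday's ranking.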